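It is easy to misread a strong band of bacterial protein, left after infected cells are treated with protease, as proof of heavy injection. The protease also misses protein belonging to bacteria that the cells have engulfed. Greater uptake could explain the stronger band, so internal and external bacteria must be counted separately.

A similar haste turns the faster weight gain of a cell entering mitosis into faster biosynthesis. The cell is also swelling, and probably taking in ions that register as mass. Weighing again with swelling inhibited gives a better estimate of what it is building.

Neither measurement can tell by which route its material arrived.

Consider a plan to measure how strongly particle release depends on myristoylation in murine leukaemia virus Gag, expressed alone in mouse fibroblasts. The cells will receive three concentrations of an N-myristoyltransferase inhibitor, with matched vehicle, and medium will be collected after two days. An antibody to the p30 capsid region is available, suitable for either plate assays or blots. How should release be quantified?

Antigen in medium can also arrive by more than one route, and crediting it all to one inflates that route. Budding corresponds to injection or biosynthesis, while any escape of free Gag corresponds to engulfment or swelling. A plate assay on whole medium could therefore make budding appear less dependent on myristoylation than it is.

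There is direct reason for suspicion. With HIV-1 Gag in macrophage-like cells, such inhibition can raise supernatant p24 about threefold while particle release becomes undetectable, apparently through loss of unassembled protein. The exit route is unknown, so it can't be switched off as swelling can. Whether the mouse system behaves alike has to be checked by separating the products.

Use concentrations that preserve viability. Clear the medium at 3,000 g for 10 minutes and reserve some for total antigen. Sediment the remainder through 20% sucrose at about 120,000 g for one hour at 4°C, and blot equal proportions. Express total, pelleted and cellular Gag relative to vehicle, and take pelleted Gag as the measure of release.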